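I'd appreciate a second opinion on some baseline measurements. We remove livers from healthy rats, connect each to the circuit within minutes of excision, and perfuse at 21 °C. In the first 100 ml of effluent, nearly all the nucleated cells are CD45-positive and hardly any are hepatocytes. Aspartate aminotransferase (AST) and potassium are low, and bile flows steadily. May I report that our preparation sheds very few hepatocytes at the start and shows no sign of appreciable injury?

Yes, that reading is sound. A scarcity of hepatocytes in early effluent can mislead after prolonged cold storage, because severely injured livers release their intact hepatocytes later and may look nearly healthy at first. Your livers go onto the circuit within minutes, so they have no storage injury to conceal. Mostly leukocytes and almost no hepatocytes is what a fresh liver should yield, and your chemistry and bile flow agree.

Go ahead with the samples you have. Gate whole nucleated cells, identify presumed hepatocytes as ASGR1-positive events without CD45 or SE1, and express them as a percentage of that gate. As with any rare population, confirm with a positive control that the antibody works. Give the percentage and absolute count for each liver, then summarize the group and its spread alongside AST, potassium and bile output.

In your methods, state the volume collected and the interval between excision and perfusion. You do not need to repeat the experiment with later fractions to support this description of your baseline.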